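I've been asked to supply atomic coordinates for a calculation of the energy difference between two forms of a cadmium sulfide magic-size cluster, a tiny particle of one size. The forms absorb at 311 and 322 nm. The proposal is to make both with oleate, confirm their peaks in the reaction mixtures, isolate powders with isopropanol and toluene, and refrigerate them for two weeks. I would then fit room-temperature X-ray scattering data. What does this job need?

The energy difference is meaningful only if each fit describes one structure, and the proposal confirms identity too early. With these clusters, that workup sometimes produces ordinary quantum dots. Temperature also interconverts the forms. In toluene, 311 becomes 322 at about 45 °C and reverts at 15 °C, with a half-life from under an hour to days. Powder can switch too, so refrigeration could leave me fitting the same form twice. Results vary from lab to lab, so I need my own evidence.

First, I'll heat the cadmium oleate and sulfur mixture at 180 °C for 20 minutes. I'll incubate portions for about 20 hours, at 4 °C for 311 and 60 °C for 322, and record their absorption spectra.

Next, I'll add about 160 mg of each to 3 mL of isopropanol and 1 mL of toluene, centrifuge, and dry quickly under vacuum. I'll redisperse a little and measure at once. I want an unmoved peak about 10 nm wide, with nothing new at longer wavelengths. If I get that, I'll keep oleate and check each batch.

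Absorption beyond both peaks would suggest dots. I'd try drying faster or precipitating with an aprotic solvent, then look again. Otherwise I'll adapt the synthesis to phenylacetic acid, which gives both powders without notable dots. Its core might not be exactly the same, so I'd use one coating for both forms and tell whoever runs the calculation.

Then comes the rehearsal that matters most for this comparison. I'll hold each powder for the full two weeks in the refrigerator, plus the scan time at room temperature, and measure immediately on redispersing. If the 311-to-322 absorbance ratio changes here or during workup, I'll try shorter times or another temperature, exclude moisture and alcohol, and retest.

Finally, I'll take spectra after scattering. I'll hand over coordinates only for powders that passed both checks and still match afterward.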